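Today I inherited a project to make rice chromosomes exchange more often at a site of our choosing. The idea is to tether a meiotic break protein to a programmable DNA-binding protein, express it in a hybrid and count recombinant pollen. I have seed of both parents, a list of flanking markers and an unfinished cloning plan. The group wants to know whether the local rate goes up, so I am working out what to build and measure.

The tempting route is a compact cDNA fusion followed by a simple comparison of two hybrids. Both shortcuts could cost me a season.

Rice SPO11-1 without its introns may give a nonfunctional dCas9 fusion despite a perfect reading frame, so I will clone the genomic version. My first milestone is restored seed set in homozygous spo11-1 mutants, with dCas9 alone as the negative control. Fertile wild-type transformants would tell me nothing. I also need full-length protein in anthers, in case freed SPO11-1 is doing the work.

Once I have hybrids with good protein, guides and binding, every pollen run gets a mixture from the two parents. Whatever looks recombinant there is noise, and across a short interval noise can equal signal. Ignoring it would flatten the effect. My estimate will be (transgenic rate − noise)/(wild-type rate − noise), shown beside the plain ratio, with all three uncertainties included.

This approach has not worked consistently elsewhere. I will check my baseline in F2 plants, at two meioses each, and look for the effect again in heterozygous progeny.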